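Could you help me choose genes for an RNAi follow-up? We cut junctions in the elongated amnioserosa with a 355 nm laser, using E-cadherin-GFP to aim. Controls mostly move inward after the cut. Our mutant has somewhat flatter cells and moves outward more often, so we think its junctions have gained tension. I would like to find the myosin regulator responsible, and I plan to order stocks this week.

Order a histone-RFP stock first, because your screen depends on that tension being real. Amnioserosa nuclei often extend under junctions, and hitting them is associated with outward movement. Flatter cells might simply put nuclei in your beam more often.

1. Put both markers into each genotype, and gauge the spread of damage with pilot shots.
2. Collect a stack immediately before cutting. Leave that much room around all nuclei, including those reaching in from adjacent cells.
3. Add intentional cuts over nuclei in both genotypes. The evidence is only correlational, and this tests it on your system.
4. Check the nuclei afterwards, scoring damage blind to genotype and movement.
5. Measure displacement from one second before to five seconds after the shot, alongside uncut and known tensed controls. Compare speeds and inward fractions per embryo, with hits tabulated separately.

If the mutant still moves outward more often with nuclei intact, myosin regulators are reasonable candidates. If the difference disappears, you would probably have been screening for nuclear position. Until then, treat the phenotype as unexplained.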